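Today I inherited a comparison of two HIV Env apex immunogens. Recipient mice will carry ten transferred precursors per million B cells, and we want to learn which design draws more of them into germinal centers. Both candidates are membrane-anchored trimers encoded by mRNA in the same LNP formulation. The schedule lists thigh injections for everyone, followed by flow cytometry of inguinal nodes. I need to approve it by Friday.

Could using one route hide a good candidate here? That worry applies when soluble apex trimer is given in Sigma adjuvant. Such a preparation may scarcely recruit rare precursors from muscle despite working intraperitoneally, and I would then test it by the abdominal route and examine spleens.

Both of my candidates are mRNA-LNPs, however. There is no adjuvanted soluble protein in either arm, and intramuscular delivery suits this format. With the carrier and anchoring also shared, keeping the route identical helps isolate the design difference we care about. Extra intraperitoneal groups would spend mice without helping that decision.

I will approve the schedule. We will verify precursor frequency in spare recipients and immunize 24 hours after transfer, giving 10 μg in 100 μL total across the thighs within approved limits. Inguinal nodes come out on day 13, with another cohort on day 42 for persistence. I will compare donor cells as a share of germinal center B cells and check their specificity using antigen and epitope-knockout probes.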